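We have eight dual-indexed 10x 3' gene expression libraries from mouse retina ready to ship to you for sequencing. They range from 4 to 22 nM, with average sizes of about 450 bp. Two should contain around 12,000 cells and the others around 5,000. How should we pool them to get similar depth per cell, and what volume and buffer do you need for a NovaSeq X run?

Pool them so that each library's molar share matches its share of the cells. With 54,000 cells in total, that is 22.2% for each of the two large libraries and 9.3% for each of the six smaller ones.

- Dilute an aliquot of each library to 4 nM in 10 mM Tris-HCl, pH 8.0 to 8.5 (Qiagen EB is fine), using the 4 nM library undiluted.
- Combine 24 µL of each 12,000-cell library with 10 µL of each 5,000-cell library. This gives 108 µL at 4 nM, and you can halve everything if your weakest library is short.
- Send the pool in a sealed, labeled 1.5 mL low-bind tube on dry ice, with the traces, index well IDs and kit version. Around 50 to 100 µL at 4 nM normally covers a lane or two plus QC, but check the minimum on your submission form.

Use qPCR concentrations if you can, since they measure the molecules that will cluster. If you are working from Qubit, 1 ng/µL is about 3.4 nM at 450 bp. Before mixing, confirm that all eight index sets differ, and remove any adapter dimer with a 0.8x SPRI cleanup, because short fragments cluster preferentially.

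I would aim for 30,000 read pairs per cell, or about 1.6 billion in total. One 10B lane gives roughly 1.25 billion, or 23,000 per cell, which is enough for identifying cell types, especially in rod-rich retina. Two lanes comfortably exceed the target and are better for differential expression in rarer populations. Request 28 cycles for read 1, 10 for each index and 90 for read 2, with 1% PhiX.

Keep the remainder of each library unpooled, because actual cell recovery often differs from the estimate. If your counts are uncertain, send the libraries individually, about 20 to 30 µL each, so that a second lane can be rebalanced using Cell Ranger's cell counts from the first.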